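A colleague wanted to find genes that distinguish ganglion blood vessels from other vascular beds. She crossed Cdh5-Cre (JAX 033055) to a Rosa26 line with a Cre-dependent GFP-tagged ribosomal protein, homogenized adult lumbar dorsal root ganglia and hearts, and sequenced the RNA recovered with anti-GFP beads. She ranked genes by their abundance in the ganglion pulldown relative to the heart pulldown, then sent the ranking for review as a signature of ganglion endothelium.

A ribosome pulldown collects RNA from every cell expressing the tag, including cells whose ancestors made Cre only briefly. In this strain, that can include nearly all lumbar dorsal root and nodose ganglion neurons, probably following embryonic Cdh5 promoter activity. Cardiac myocytes and sympathetic stellate neurons are spared. Her comparison is therefore likely to put ordinary sensory neuron genes at the top, and recovering endothelial markers would not prove purity.

She should section ganglia from several untreated adults, stain for NeuN and CD31, and determine what proportion of neurons contain GFP. Vessels should be positive, and reporter-negative littermates will reveal autofluorescence. The pattern is known from just one Rosa26 allele, so hers needs this direct check.

If neurons are tagged, she should repeat the pulldown with the same allele under Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, and confirm endothelial tagging in both lines. Because both drivers also reach macrophages, she should locate each leading candidate by in situ hybridization alongside an endothelial marker before calling it vascular.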